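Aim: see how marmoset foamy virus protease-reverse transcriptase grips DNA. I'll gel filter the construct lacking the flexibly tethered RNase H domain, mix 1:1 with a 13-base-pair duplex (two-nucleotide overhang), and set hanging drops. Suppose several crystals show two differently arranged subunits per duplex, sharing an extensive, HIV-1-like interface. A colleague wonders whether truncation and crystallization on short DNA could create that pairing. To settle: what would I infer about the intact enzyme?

Let's start with what the deletion could do. To invent this pairing, it would need to expose a sticky surface or remove an obstacle to assembly. A flexibly tethered RNase H domain is unlikely to cover a large surface permanently, and it can move aside. In HIV-1, the supporting p51 subunit lacks that domain anyway, so we have little reason to think its absence would manufacture the same architecture.

Next we add the DNA. Thirteen base pairs can stack end to end and help build a lattice, while the overhang helps set the binding register. A short duplex omits distant contacts, but offers little room for two independently bound enzymes to be pushed together. We also mixed one protein per duplex and recovered two, so the input ratio did not force the stoichiometry.

Then we consider handling. Gel filtration removes aggregates and dilutes the protein, and a monomeric peak there would say little about assembly on DNA. In the hanging drop, precipitant, salt and water loss favour weak associations, and the coverslip or air interface may promote nucleation. These can select a minor species, but accidental packing usually gives small, variable contacts. Here it would have to produce an extensive interface, with two different subunit arrangements, that happens to resemble a relative's functional dimer. That is a lot to ask of packing, especially if the crystals include different lattices.

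So we would infer that the intact enzyme probably forms an asymmetric, HIV-1-like homodimer on double-stranded DNA, with one catalytic subunit and one in a supporting role. Truncation and short DNA are unlikely to have created it. We would leave open the RNase H positions and the state of the free or RNA/DNA-bound enzyme. Gel filtration with light scattering on full-length protein, with and without a longer duplex, would be the natural confirmation.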